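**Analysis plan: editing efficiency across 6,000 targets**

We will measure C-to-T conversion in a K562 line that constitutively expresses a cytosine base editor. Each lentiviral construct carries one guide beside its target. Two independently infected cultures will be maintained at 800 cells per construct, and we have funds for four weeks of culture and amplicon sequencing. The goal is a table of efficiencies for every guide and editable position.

**Sampling.** The main harvests will be on days 10, 14 and 17, with additional samples on days 3, 6, 21 and 27. A single final harvest could underestimate efficiency. Although edits are permanent, the edited fraction can shrink and replicates can diverge from about three weeks. Overgrowth by cells with little editor activity is a plausible, unproven explanation, and high coverage would not prevent it.

**Selecting days.** For guides with at least 100 reads in every compared sample, we will plot mean editing at positions 4–8 by day, correlate replicates at each position, and correlate days. We will retain consecutive days with near-maximal editing and good agreement, excluding later days once either falls. Support for days 10–17 comes from one cell line, so our own curve will decide, and stable later harvests will stay.

**Estimation.** For each replicate, guide and position, we will divide summed edited reads by summed total reads across retained days. After checking correlation and mean squared differences, we will merge replicates. To correct for recombination, we will divide by each guide's correctly paired fraction, measured by sequencing guides and targets together on day 3.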